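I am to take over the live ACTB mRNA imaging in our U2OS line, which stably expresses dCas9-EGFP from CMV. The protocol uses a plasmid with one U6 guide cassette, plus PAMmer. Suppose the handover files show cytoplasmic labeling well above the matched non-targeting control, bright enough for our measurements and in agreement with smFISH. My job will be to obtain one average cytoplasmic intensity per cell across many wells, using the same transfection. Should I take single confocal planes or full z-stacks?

Before choosing the acquisition, I should ask whether the label is good enough. With strong constitutive dCas9 expression, one guide cassette plus PAMmer can leave an abundant mRNA without obvious cytoplasmic labeling, since guide dose can limit relocation. If I were facing that, I would try three or six tandem cassettes before touching the spacer.

But those files answer the question. This plasmid, in this line and with this transfection, gives adequate signal above its control, and smFISH supports the targeting. Building a repetitive construct would cost time and solve nothing that I need solved.

That leaves an ordinary imaging choice. Stacks would be useful for total signal per cell or for its distribution in depth. I only need an average intensity in fairly flat cells, and single planes are faster and bleach less. I'll hold the focal height and exposure constant, select transfected cells, and keep non-targeting wells on each plate. I'll also record the cytoplasm-to-nucleus ratio from the same images.

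I will keep the one-cassette plasmid and take single planes.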